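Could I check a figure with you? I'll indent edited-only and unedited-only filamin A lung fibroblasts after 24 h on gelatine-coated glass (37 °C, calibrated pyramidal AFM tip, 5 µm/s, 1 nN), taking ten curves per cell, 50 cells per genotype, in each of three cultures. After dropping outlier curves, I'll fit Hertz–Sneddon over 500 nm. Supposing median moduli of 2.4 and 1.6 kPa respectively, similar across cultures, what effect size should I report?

My first thought is whether the glass contributes, since gelatine at 37 °C leaves only a thin adhesive film and provides no cushion. At these moduli, I roughly estimate that 1 nN drives the tip in about a micrometre, so the 500 nm fit is reachable. Over a cell body several micrometres thick, the glass should add only modestly to both values. To create a 50% difference, it would need one genotype to be probed in much thinner regions, which is unlikely if the same part of the cell body is sampled.

I also wonder about skew, because a few stiff cells or curves over stress fibres can pull up a mean. Medians resist that tail and change little when a few outliers are dropped. With 150 cells per genotype and agreement across cultures, another summary might shift the size somewhat, but is unlikely to erase the difference.

I would report that edited-only cells have a 1.5-fold higher median apparent Young's modulus, 2.4 versus 1.6 kPa, which is an increase of 0.8 kPa or 50%. I would summarise each cell first, take the confidence interval from the three culture-level log ratios, and state the tip, speed, fit depth and coating.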